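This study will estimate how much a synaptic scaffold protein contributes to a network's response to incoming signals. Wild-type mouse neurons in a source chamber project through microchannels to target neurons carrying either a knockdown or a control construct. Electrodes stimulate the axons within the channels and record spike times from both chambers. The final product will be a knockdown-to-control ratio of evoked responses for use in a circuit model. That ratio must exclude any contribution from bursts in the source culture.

The ratio will be estimated with source synapses blocked and axons left excitable. We will not use TTX, which can eliminate around nine tenths of evoked responses despite counterflow, probably by reaching the stimulated segments. Both groups would then sit near the floor, and normal spontaneous target firing would conceal the failure.

1. We will record baseline spontaneous activity and responses to 200 biphasic pulses of ±800 mV, 260 µs per phase, spaced 3 seconds apart. We will repeat this after a sham medium exchange.
2. The source chamber will receive CPP and CNQX at 50 µM each to block NMDA and AMPA/kainate receptors.
3. The target fluid surface will stand about 2 mm higher. Pressure is density × gravity × height difference, giving roughly 20 Pa.
4. We will exclude the 20 minutes following each exchange, repeat the train, and count spikes per electrode 10–300 ms after each pulse in both chambers.
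5. A device will qualify when source network responses disappear and target responses persist relative to its own baseline. Fading target responses will prompt a check for antagonist leakage. We will inspect source electrodes for surviving intrinsic and antidromic spikes, and report exclusions by group.
6. We will average target counts within each device, then divide the knockdown mean by the control mean, treating devices as the replicates.
7. Response timing will be reported separately, since source blockade may advance the peak. Large and small spontaneous bursts will be analyzed apart, because pooling can mask changes.

The model will treat the ratio as a network response that includes recurrent activity. Any monosynaptic interpretation will require early, time-locked spikes that disappear under target receptor blockade.

Support for this procedure is limited to one device design, and TTX entry is inferred, so we will verify step 5 on our first devices before committing the remainder.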